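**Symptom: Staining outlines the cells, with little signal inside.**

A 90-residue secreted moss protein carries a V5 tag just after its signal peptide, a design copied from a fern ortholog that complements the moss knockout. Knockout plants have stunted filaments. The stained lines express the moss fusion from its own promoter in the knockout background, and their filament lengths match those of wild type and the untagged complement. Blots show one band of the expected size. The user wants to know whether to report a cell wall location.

**Likely explanation:** This is the normal appearance of a protein that is exported efficiently and retained near the cell surface. Continue with these lines.

**Why the construct is acceptable:** A design borrowed from an ortholog needs caution when its only support is that it worked in that ortholog. The same insertion can inactivate another small protein while leaving its delivery normal. These plants, however, have the moss fusion as their sole source of the protein, and they grow like the untagged complement. This particular protein, tag and position have therefore passed the functional test. Retagging or switching to the fern protein is unnecessary.

**Action:**

1. Stain untagged moss alongside the tagged lines. Plant walls can fluoresce and bind antibodies nonspecifically, so also include unstained tissue and a sample given only secondary antibody.
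2. Set the exposure below saturation and keep it constant across samples. Confirm that the outline is clearly brighter than in the controls.
3. Counterstain the wall and collect single optical sections, checking for bleed-through between channels.
4. Plasmolyze some filaments before fixation, since ordinary light microscopy separates the wall poorly from the plasma membrane. Wall signal should stay in place when the protoplast withdraws.
5. If you intend to comment on the faint interior, stain a known intracellular antigen to show that antibodies can enter your preparation.
6. Repeat in independent lines, comparing filaments of similar age.

**Interpreting the outcome:** If specific signal remains with the wall after plasmolysis, report a wall location for the functional moss fusion, and show the growth measurements and blot with the images. If it follows the protoplast, report association with the protoplast surface. If untagged tissue is equally bright, adjust blocking and antibody dilution and stain again before drawing a conclusion.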